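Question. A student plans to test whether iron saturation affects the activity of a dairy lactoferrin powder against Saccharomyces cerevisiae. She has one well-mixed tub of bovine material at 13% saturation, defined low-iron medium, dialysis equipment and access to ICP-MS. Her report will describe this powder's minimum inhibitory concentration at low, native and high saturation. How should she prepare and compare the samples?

Model answer. Preparations are to be compared by one stated property. That is risky when they have different origins, because unrecorded differences travel with the recorded one. Intact lactoferrin can be around 16-fold weaker than dairy powder even at lower saturation, probably because the powder contains antifungal fragments. Comparisons across products therefore need fragment measurements, with source and iron varied separately.

Here every sample comes from one tub and starts with the same fragments. Source is fixed, and the ordinary comparison of treatments estimates the iron effect, whatever its mechanism.

She should keep one portion untreated, and deplete a second by dialysis against pH 3 citrate and then water, for a day each. She should load a third with ferric nitrilotriacetate at two irons per protein and dialyse it. After measuring protein and iron, she can assay all three together and report inhibitory concentration against saturation, treating a single twofold difference as inconclusive.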